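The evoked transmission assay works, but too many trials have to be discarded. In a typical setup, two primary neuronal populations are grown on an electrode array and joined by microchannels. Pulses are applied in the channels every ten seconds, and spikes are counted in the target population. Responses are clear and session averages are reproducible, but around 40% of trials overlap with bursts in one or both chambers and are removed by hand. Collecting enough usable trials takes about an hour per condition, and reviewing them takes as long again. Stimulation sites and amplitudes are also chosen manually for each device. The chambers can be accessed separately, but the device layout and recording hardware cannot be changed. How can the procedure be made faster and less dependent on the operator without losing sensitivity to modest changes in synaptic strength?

I would suppress the bursts chamber by chamber, then automate trial rejection and calibration. Channel stimulation drives axons directly, so you do not need synaptic activity within the source population.

- Add 10 µM NBQX and 50 µM D-AP5 to the source chamber only. Keep its fluid level about 2 mm below the target's so that flow opposes drug transfer. This should stop source bursts, including those set off by spikes traveling backward from the stimulus, and the bursts they trigger downstream, while sparing the synapses you measure. Check isolation once with a dye, and confirm after 20 minutes that target responses persist. Avoid TTX here, because it may reach the channels despite the opposing flow and block the axons you stimulate, even while spontaneous target firing looks normal.
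- If the target still bursts, raise its magnesium to 2 to 4 mM, using the lowest effective level because it also reduces release. Adding AP5 there is an alternative if you only need AMPA responses and are not studying NMDA dependent plasticity.
- Reject remaining trials by script, using activity in either chamber during the preceding 500 ms or so. Avoid rejecting on activity after the pulse, which selectively removes strong responses. Tune the threshold against your hand scored sessions, then lock it.
- Script a sweep of channel sites at five or six amplitudes with about five repeats each. Choose the site with the most reliable early response and the amplitude giving about half its maximum, leaving room for changes in either direction. Keep both fixed for comparisons within a device.
- Count spikes in a fixed window, starting with about 3 to 20 ms. Finish with NBQX and AP5 in the target to identify direct or antidromic spikes for exclusion.

Keep the ten second interval initially, since faster pulsing can cause depression. Cutting rejection from 40% to 5% alone reduces an hour to about 38 minutes, with review reduced to spot checks.

Validate on a few devices by checking that a low NBQX dose in the target, giving about 20% inhibition, is detected at least as well as before. If blockers conflict with your experiment, trigger pulses after a quiet second if your software allows, or use automated rejection alone.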